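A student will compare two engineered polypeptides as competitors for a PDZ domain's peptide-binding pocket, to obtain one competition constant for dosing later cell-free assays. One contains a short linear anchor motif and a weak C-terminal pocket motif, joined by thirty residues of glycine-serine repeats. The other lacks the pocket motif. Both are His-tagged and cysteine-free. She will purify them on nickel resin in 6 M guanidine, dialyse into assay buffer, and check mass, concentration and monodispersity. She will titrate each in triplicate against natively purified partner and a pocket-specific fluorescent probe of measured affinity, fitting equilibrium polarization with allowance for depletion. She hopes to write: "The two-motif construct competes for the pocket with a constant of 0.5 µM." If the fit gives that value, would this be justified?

The guanidine catches my eye first, since a competitor that only partly refolds would give a misleading constant. But what is there to refold? These are short linear motifs on a flexible glycine-serine linker, with no cysteines to mispair. The PDZ domain does need its fold, and the partner is purified natively. Dialysis should remove the denaturant, and her checks cover losses, aggregation and clipping of that crucial last residue.

Could the tag get in the way? A PDZ pocket generally needs the free carboxylate, but the pocket motif is described as C-terminal, which puts the tag elsewhere. Could the anchor displace the probe indirectly, or the polypeptide bind the probe itself? The construct lacking the pocket motif should expose effects of the anchor, linker or tag. And although depletion could matter at 0.5 µM, she allows for it and knows the probe's affinity.

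Then there's the tether. The anchor presumably holds the weak motif near the pocket, so the constant reflects both contacts. That would be a problem if she claimed the pocket motif's own affinity, but her sentence is about the whole construct, which is also what she will be dosing.

Might the probe still get in while the anchor stays bound? Thirty flexible residues should give a local motif concentration of very roughly a millimolar, depending on geometry. A motif with an affinity of tens of micromolar would then fill the pocket most of the time, whereas a much weaker one would leave displacement incomplete. But that would appear in her existing titration as a plateau above the free-probe signal, which a simple competition model would fit poorly. It needs no further experiment.

So yes, she should go ahead as planned. If the competition model fits and gives 0.5 µM, the sentence is justified for that partner in that buffer.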